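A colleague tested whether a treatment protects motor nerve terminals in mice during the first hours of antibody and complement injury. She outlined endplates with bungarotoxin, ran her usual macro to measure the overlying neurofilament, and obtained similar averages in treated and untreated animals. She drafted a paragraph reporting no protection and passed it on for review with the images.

Reporting no protection now could dismiss a treatment that works. Early after injury, neurofilament can break apart yet remain brightly stained, and the macro credits that debris as surviving nerve. She should compare injured with uninjured tissue for such breakup. If it is present, she should classify coded terminals, selected by bungarotoxin alone, as continuous, fragmented or absent. Her main outcome should be each animal's continuous terminals as a percentage of all those scored, with fragmented ones counted as injured regardless of brightness. The macro is adequate only if injury clears the stain.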